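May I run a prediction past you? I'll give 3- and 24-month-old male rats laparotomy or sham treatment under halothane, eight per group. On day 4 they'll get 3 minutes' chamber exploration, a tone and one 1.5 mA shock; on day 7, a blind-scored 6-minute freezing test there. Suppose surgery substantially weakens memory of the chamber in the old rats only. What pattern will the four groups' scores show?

Your test depends on freezing tracking memory of the chamber, so I would first consider whether old, operated rats might sit still from soreness or lethargy. That would inflate their scores and hide the deficit. By day 7, however, recovery from a simple laparotomy should be well advanced, and scoring strict freezing distinguishes it from most resting. Sickness would have to be conspicuous to cancel a substantial memory loss. Immobility during the three minutes before the shock gives you a useful check.

The other concern is a ceiling, since 1.5 mA is a firm shock. If every group froze almost continuously, weaker memory could go unseen. A single shock usually produces intermediate to fairly strong contextual freezing, though, and six minutes leaves room for differences to emerge. Three minutes of exploration is also ample for learning the chamber, so a floor is unlikely even with the tone competing for the association.

I would expect young sham and young operated rats to freeze about equally, old shams to freeze at a broadly similar level, and old operated rats to freeze clearly less. The old shams need not match the young ones exactly. The key result is an age-by-surgery interaction, with a sizable drop after surgery at 24 months and little or none at 3 months. If you also want to show that the deficit is specific to context memory, test the tone in a different chamber, where freezing should be preserved.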